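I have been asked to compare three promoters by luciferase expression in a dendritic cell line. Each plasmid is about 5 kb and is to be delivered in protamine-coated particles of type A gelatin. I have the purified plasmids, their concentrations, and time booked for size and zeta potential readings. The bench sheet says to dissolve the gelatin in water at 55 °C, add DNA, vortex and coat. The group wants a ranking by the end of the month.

My ranking will only reflect the promoters if delivery is comparable, so I need consistent particles first. The sheet has no cooling step. Adding DNA at 55 °C would make the particles over twice as large and far less uniform than mixing at 37 °C or even room temperature.

I will dissolve the gelatin hot, then bring it and each 100 µg/mL plasmid solution to 37 °C, in purified water near pH 6. DNA goes into an equal volume of gelatin, followed by a minute of vortexing at full speed.

Gelatin at 3 mg/mL gives me 30:1 by weight. I should still screen 20:1 to 100:1, because particles clump near zero charge. I want a measured ratio just off neutrality, giving 150–200 nm and a polydispersity index near 0.2.

Heat becomes useful once the particles exist. Before coating, I will stabilize them without crosslinker through four rounds of 30 minutes at 55 °C and 5 minutes at 0 °C. Support for this is limited, so I will take nanoparticle tracking counts before and after four hours in 37 °C medium.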